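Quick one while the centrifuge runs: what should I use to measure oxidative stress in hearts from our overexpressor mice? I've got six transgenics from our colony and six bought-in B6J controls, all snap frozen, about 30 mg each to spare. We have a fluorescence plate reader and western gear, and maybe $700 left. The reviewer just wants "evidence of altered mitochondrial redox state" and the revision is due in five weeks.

I'd run a peroxiredoxin 3 (Prx3) redox western. Prx3 is mitochondrial, so its oxidized fraction answers the reviewer directly, and the antibody and reagents should fit your budget.

- Pulverize 10 mg frozen and homogenize in cold buffer containing 100 mM fresh N-ethylmaleimide, since thawing without it oxidizes Prx3. Leave 15 minutes at room temperature, then add SDS.
- Run about 20 µg on a nonreducing 12% gel and report dimer (about 45 kDa) as a fraction of dimer plus monomer (about 23 kDa).
- Pilot on spare heart, including a DTT-treated lane to confirm that the dimer collapses.

Check your controls first, though. B6J mice lack functional NNT, a major source of mitochondrial NADPH. If your colony carries intact Nnt from B6N or another background, that could produce a redox difference by itself. The allele can persist in some animals even after backcrossing to B6J, so genotype all twelve by PCR for both alleles this week, using a sliver of tissue.

Nontransgenic littermates are the best fix, followed by other colony mice, in either case matched for age, sex and Nnt. If you only have the B6Js, report the genotypes and different sources. With an Nnt mismatch, you can't attribute a difference to your transgene.

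If Prx3 is fully oxidized even in control tissue, fall back on aconitase activity normalized to citrate synthase, provided your reader does absorbance. Skip MitoSOX and DCF, which aren't interpretable in frozen tissue.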